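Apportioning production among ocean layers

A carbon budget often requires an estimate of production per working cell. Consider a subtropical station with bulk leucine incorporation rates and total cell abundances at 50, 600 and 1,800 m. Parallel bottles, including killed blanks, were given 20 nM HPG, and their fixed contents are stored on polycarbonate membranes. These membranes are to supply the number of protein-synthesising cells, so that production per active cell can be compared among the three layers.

The required quantity is bulk production ÷ (abundance × active fraction). Overlooking half the active cells therefore doubles the answer. Because dim cells tend to be commoner at depth, the error can also distort the vertical trend.

Three precautions protect the denominator. First, label with picolyl azide, since the conventional reagent detects only about half as many weakly active cells. Use 5–10 µM of its Alexa Fluor 488 conjugate in 300 µl of fresh copper mixture per wedge, for 30 minutes at room temperature away from light, followed by three water washes and drying. Second, postpone any agarose until after this reaction, as earlier embedding approximately doubles background. Third, let the membrane dry with its cells against a thin film of 3% gelatine on glass, then remove it. Background falls to about a third.

Evaluate at least 800 DAPI-stained cells per replicate at constant exposure, accepting HPG signals above a level that under 2% of killed cells reach. Supporting data are sparse, so verify recovery against pre-transfer counts. Below 2,000 m, even this procedure may undercount and inflate per-cell production.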